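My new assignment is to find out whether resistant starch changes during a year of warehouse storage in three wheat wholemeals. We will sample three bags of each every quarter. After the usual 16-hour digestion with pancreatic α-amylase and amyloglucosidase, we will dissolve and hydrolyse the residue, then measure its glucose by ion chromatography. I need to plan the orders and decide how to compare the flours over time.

Most people would order fresh enzyme each quarter, normalise to the kit control and plot the trend. But my chromatograph only measures what digestion leaves behind. A new α-amylase lot can double that residue in wholemeal while controls and purified starch scarcely change, so a delivery could pass for a storage effect.

I will reserve one lot for the year and run frozen aliquots of normal and high-amylose wholemeals every time. Since lots affect flours unequally, I will also reserve a second lot for repeating the first and last comparisons. I will claim only those fold differences that survive both.

If I must switch, I will first assay identical flours with the outgoing and incoming lots over several runs, with other reagents fixed. Each flour's factor is exp(mean of ln(incoming / outgoing)), and I will exponentiate the confidence limits too. Unless the factors agree, I cannot use one correction and must reassay frozen samples from every quarter together.

The evidence is too thin to say how often lots differ, so I need these checks on my own flours.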